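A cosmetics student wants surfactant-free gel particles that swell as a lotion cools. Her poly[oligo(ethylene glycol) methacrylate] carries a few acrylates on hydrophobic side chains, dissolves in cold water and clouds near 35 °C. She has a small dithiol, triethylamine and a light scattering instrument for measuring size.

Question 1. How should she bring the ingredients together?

Dissolve polymer, dithiol and catalytic amine together in tetrahydrofuran, at one thiol per acrylate. Promptly drip this into three volumes of vigorously stirred 70 °C water, vented in a hood, and hold for two hours.

Question 2. Why not simply heat everything in water?

Chains collapsing from water probably leave the reagents outside, whereas precipitating together traps them beside the acrylates. This explanation remains unproven.

Question 3. What demonstrates crosslinking?

The particles must survive cooling. Both routes can give small particles while hot, but nanogels swell when cooled and uncrosslinked aggregates dissolve.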